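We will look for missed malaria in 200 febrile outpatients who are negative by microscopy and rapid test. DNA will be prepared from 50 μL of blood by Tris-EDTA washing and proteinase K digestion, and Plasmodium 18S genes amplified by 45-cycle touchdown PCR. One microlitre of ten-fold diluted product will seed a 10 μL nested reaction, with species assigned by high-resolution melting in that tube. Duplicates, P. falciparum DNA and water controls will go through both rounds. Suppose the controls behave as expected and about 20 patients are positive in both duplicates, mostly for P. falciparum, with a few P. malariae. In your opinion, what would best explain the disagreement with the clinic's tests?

I'll begin with how many parasites each method can see. Routine microscopy and rapid tests become unreliable below roughly 50 to 200 parasites per microlitre. Nested PCR of the multicopy 18S genes can reach roughly one to a few per microlitre, depending on how much extract enters the reaction. That leaves a wide range in which an infected person tests negative at the clinic. Rapid tests are also often poor at detecting P. malariae, which usually circulates at low density.

My main concern is carryover, because tubes are opened and diluted after 45 cycles. To explain these results, though, contamination would have to reach both duplicates of about 20 patients while sparing the water controls that went through both rounds. Sporadic transfer should produce many discordant pairs, and widespread contamination should show in the water. The P. falciparum control also cannot be the source of P. malariae products. I could believe an occasional false positive, but not most of the twenty.

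I also wonder about deletions of hrp2 and hrp3, which can hide P. falciparum from rapid tests. These would not hide parasites from a microscopist, however, so I would still need low density to explain the negative films. Deletions might contribute in some regions, but the pattern does not require them.

I think the best explanation is real, low-density infection below the detection limits of the clinic's tests, in about 10% of these test-negative patients. A predominance of P. falciparum with a few P. malariae is plausible for an endemic area. I would report them as submicroscopic infections detected by PCR, without assuming that they caused every fever, since people can carry sparse parasites while ill with something else.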